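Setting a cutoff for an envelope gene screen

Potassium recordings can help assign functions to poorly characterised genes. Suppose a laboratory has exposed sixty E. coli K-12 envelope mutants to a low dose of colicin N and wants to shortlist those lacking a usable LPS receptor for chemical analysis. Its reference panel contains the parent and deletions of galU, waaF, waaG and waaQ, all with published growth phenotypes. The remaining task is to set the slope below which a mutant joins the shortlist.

The cutoff is only as good as the strains that define zero. Averaging all mutants with reduced growth sensitivity would include ΔgalU, whose efflux is close to normal. The cutoff would rise and admit mutants with working receptors.

Begin by sorting references by enzyme function. WaaF and WaaG are backbone transferases, and deleting either abolishes efflux in short, low-dose runs. GalU supplies UDP-glucose, and its deletion can leave receptor behind. WaaQ adds a branch, and its deletion gives intermediate efflux despite full growth sensitivity. Growth can thus exaggerate a defect or conceal one.

Next, validate ΔwaaF and ΔwaaG at the screening dose and duration in at least three independent runs. Subtract untreated drift from traces zeroed at addition, and express initial slopes as fractions of the parent's. Retain only references that match their untreated controls, and set the cutoff at the upper edge of their scatter. Confirm each shortlisted mutant against its own untreated trace.

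A responding mutant may still affect receptor synthesis. Not every supply defect is known to leak, so check such candidates by LPS analysis.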